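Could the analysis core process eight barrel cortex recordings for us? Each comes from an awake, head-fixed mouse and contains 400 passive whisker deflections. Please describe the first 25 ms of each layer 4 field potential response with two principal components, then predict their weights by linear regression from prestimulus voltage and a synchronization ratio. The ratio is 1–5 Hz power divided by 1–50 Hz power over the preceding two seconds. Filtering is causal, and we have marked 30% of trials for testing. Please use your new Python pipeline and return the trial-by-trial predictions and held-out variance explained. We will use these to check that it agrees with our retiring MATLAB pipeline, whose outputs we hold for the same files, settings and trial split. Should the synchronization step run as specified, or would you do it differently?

A ratio of 1–5 Hz power to 1–50 Hz power is a coarse summary of cortical state. Two seconds holds only two cycles of the slowest component, so single-trial estimates will be noisy, and in an awake mouse the window may span a change from quiet rest to whisking. Depending on stimulus spacing, it may also contain an earlier evoked response. These features could weaken or complicate a claim about how state shapes sensory responses. Here, however, the predictions will be compared with those of another program reading the same files, and both programs will inherit the same imperfections.

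Leakage of the response into its predictors could inflate the variance explained, but causal filtering prevents poststimulus voltage from spreading backward in time. Slow drift could make training and test trials resemble each other, but the split is shared, so any resulting optimism should appear equally in both outputs. With about 280 training trials and two predictors, each regression should also be stable enough that rounding differences stay small.

Could the pipelines agree while the new synchronization step was wrong? If the ratio contributed little to the regression, an error in it might barely move the variance explained. The trial-by-trial predictions make a much sharper test, since 120 held-out trials in each of eight recordings should match nearly to numerical precision. Conversely, correct programs can appear to disagree, because the sign of a principal component is arbitrary and MATLAB and Python spectral routines have different defaults for windowing and detrending. Such discrepancies are easy to trace as long as the method stays fixed.

Substituting another synchronization measure would remove that advantage. Any mismatch could then come from either the method or the code, and the stored MATLAB outputs would no longer serve as a reference.

The step should run as specified, with the MATLAB spectral settings entered explicitly and component signs aligned before weights are compared. Close agreement is likely, and it would show that the new pipeline reproduces the old analysis.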